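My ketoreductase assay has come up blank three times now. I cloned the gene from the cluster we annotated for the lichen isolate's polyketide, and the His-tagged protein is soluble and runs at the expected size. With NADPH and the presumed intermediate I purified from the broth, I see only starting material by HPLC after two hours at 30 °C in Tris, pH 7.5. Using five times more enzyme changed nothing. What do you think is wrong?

My best bet is that you have the wrong substrate. Compounds that accumulate in broth are often shunt products, and many polyketide ketoreductases act only on chains attached to the acyl carrier protein (ACP). These are the possibilities in the order I'd rank them.

1. The enzyme acts at another step. Compare it with characterised enzymes in Swiss-Prot and MIBiG. If it groups with early reductases such as ActIII, test it with the minimal PKS, most easily by coexpression, or try an N-acetylcysteamine thioester mimic. If it groups with sugar ketoreductases, it needs a nucleotide sugar.
2. The cluster makes a different compound. If annotation is your only link, check that its tailoring genes explain your product better than those in the other PKS regions do. Disrupting the ketosynthase would settle it.
3. The cofactor or conditions are wrong. Try NADH and fresh NADPH separately at 1 mM, in phosphate at pH 6, 7 and 8, with 5 µM enzyme and 100 µM substrate. Also try the oxidised cofactors at pH 8.5 in Tris, in case you isolated the enzyme's product. Sample at two hours and overnight alongside boiled enzyme controls.
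4. The protein is soluble but inactive. Check for aggregation by gel filtration and confirm the annotated start codon, then move or cleave the tag.

Start with an afternoon's test using freshly desalted enzyme, 0.2 mM NADPH or NADH, and 1 to 5 mM trans-1-decalone, a surrogate many of these enzymes accept. Follow absorbance at 340 nm against a control without substrate. Turnover shows that the protein works and points to the first two causes, although a blank is inconclusive.

Alongside that, incubate your compound with cofactors and fresh lysate from a producing culture. Conversion would suggest that you need another enzyme or a partner.

If everything stays blank, delete the gene in the isolate. Unchanged production suggests a wrong assignment or redundancy, while anything that accumulates is a clue to the real substrate.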